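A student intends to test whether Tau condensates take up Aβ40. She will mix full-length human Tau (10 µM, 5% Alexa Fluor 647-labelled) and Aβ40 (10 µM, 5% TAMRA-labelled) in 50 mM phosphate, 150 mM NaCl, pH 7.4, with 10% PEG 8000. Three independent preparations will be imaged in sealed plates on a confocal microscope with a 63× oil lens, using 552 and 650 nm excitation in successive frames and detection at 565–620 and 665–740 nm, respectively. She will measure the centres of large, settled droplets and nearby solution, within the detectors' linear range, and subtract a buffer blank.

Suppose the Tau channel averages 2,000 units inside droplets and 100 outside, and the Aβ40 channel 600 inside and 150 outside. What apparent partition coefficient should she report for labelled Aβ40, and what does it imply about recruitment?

Let's start with what the Aβ40 channel counts, which is light between 565 and 620 nm under 552 nm excitation. If Aβ40 ignored the droplets, we would see about the same intensity inside and outside, and if it were excluded we would see dark holes. We have an excess of 450 units inside, so we need to ask whether anything else could supply it.

Could the bright Tau signal be leaking across? It rises by 1,900 units, so we would need leakage equivalent to roughly a quarter of that. Alexa Fluor 647 absorbs weakly at 552 nm and emits essentially nothing below 620 nm, and the 650 nm laser is off during the TAMRA frame. Leakage cannot plausibly approach that size.

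Could the droplet change TAMRA's brightness? Energy transfer to Alexa Fluor 647 would dim it, making us underestimate uptake, and with only 5% labelling that should be modest. The local environment may shift brightness somewhat too, which is why we call the coefficient apparent, but a fourfold brightening of an already bright dye is unlikely. Measuring the centres of large droplets confocally also keeps mixing with light from the surrounding solution small.

Taking the values as blank-subtracted, we get 600 divided by 150, so she should report an apparent partition coefficient of 4 for labelled Aβ40, compared with 20 for Tau. The condensates do recruit labelled Aβ40, although less strongly than they concentrate Tau. That enrichment does not by itself establish direct binding to Tau, and the exact value for unlabelled peptide could differ because TAMRA can contribute to partitioning.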